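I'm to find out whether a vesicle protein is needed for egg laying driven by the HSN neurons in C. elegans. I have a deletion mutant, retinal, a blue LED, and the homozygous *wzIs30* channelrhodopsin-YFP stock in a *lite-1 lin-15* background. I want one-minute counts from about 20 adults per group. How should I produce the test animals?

Everything rests on a borrowed strain being healthy in the very function I'm measuring. Whatever a standard stock lacks can look like failure of the thing tested. An antiviral can seem useless in mice without interferon receptors, possibly because it needs that pathway.

My equivalent is that homozygous *wzIs30* sometimes produces malformed HSNs, cause unknown. If my deletion increases that vulnerability, matched controls won't cancel it, and I could wrongly claim a role in transmitter release.

So I'll build four parental strains, mutant and wild type, each homozygous for the transgene or without it, all *lite-1 lin-15*. Within each pair, I'll mate transgenic males to nontransgenic hermaphrodites and assay the YFP-positive heterozygous daughters. I'll examine their HSNs in both genotypes before interpreting counts.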